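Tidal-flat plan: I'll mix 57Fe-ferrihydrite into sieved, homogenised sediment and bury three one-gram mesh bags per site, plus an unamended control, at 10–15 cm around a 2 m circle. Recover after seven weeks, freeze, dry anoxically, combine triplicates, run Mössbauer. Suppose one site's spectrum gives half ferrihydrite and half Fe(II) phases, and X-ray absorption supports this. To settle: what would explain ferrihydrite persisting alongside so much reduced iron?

The Mössbauer signal will come mainly from the label, so about half of the added iron has ended up reduced. Could combining the bags have created the mixture? For coexistence to be an artefact, each bag would have to be almost fully reduced or almost untouched. These contain the same homogenised sediment and ferrihydrite, at the same depth, within a couple of metres, for the same seven weeks. Rates will differ somewhat, but an all-or-nothing split is unlikely, and three equal bags split that way would give about a third or two thirds. Bags at 35, 50 and 65% would need the same explanation as their average. Pooling loses the spread but leaves the interpretation intact.

Two processes could remove ferrihydrite. The first is reduction by microbes or sulfide, which depends on the supply of degradable carbon and on sulfide forming in or diffusing into the bag. With extra Fe(III) to work through, at field temperatures, getting halfway in seven weeks is reasonable.

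The second is Fe(II)-catalysed conversion to lepidocrocite or goethite. In clean suspensions this takes hours to days, so its absence is the part that needs explaining. Tidal-flat porewater carries silicate, phosphate and dissolved organic matter, all of which bind to ferrihydrite and hinder the growth of crystalline oxides. Also, abundant solid Fe(II) need not mean abundant dissolved Fe(II). Iron held in sulfide, carbonate or phosphate minerals is less available to catalyse the change, and coatings of those products may further shield the remaining oxide. The fitted Fe(II) components should indicate which sinks dominate at this site.

The best explanation is partial reduction with a kinetically stabilised remainder. Reductant supply has allowed about half of the ferrihydrite to be converted, while sorbed porewater constituents have most likely kept the rest from crystallising.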